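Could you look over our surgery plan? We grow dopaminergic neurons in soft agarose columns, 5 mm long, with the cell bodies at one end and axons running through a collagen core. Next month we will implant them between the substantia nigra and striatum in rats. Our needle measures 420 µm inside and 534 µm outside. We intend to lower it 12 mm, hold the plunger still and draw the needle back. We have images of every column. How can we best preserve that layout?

Your plan protects the column during release, but it also needs protection going down. Brain can enter that bore and squash the contents against the plunger. Loading flush with the tip still leaves the graft bearing the load, so close the needle with a breakaway sheath.

Take 20 mm of polyurethane tubing, 559 µm inside and 686 µm outside. Heat-seal one end, trim the seal to 0.5 mm, and make three lengthwise cuts through it to vent air and help it tear. Adjust these in a gel phantom until the tip survives insertion yet opens with a gentle pull.

Load the column with its deep end nearest the tip and fit the sterile sheath, leaving bare shaft above. Open the dura, descend fully and clamp the needle. Pull the sheath up with forceps to break the seal, then withdraw both over a plunger held by a separate arm.

The track will be about 150 µm wider. Evidence is limited and qualitative, so check a few brains immediately, comparing cleared, immunolabelled 2 mm slabs with your earlier images.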